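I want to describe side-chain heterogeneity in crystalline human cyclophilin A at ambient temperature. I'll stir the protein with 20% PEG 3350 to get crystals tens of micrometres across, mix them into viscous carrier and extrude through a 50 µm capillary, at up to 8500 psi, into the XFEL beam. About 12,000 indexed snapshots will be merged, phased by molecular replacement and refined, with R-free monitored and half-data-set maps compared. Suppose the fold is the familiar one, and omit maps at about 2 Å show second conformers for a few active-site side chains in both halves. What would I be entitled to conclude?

In serial femtosecond crystallography, each crystal diffracts during one pulse, which ends before most radiation damage can move atoms. The merged density is an average over many molecules in many unfrozen crystals, so a side chain that occupies two positions appears as two partially occupied conformers.

Could delivery have created those conformers? A viscous extruder is driven mechanically and applies no electric field. Its maximum pressure of 8500 psi is about 60 MPa, well below the several hundred MPa usually needed to unfold a protein, though enough to nudge conformational populations in the reservoir. However, the pressure falls along the capillary and is gone in the free stream, where the beam hits. At speeds of the order of a millimetre per second, crystals take roughly tens of milliseconds or more to get from the nozzle to the beam. Elastic compression relaxes far faster, and side chains of this kind typically exchange in about a millisecond or less. The pressure should therefore leave no meaningful trace in the maps.

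The evidence itself is appropriate. A resolution of about 2 Å can distinguish well-separated rotamers with substantial occupancy, omit maps limit model bias, and finding the same features in both halves of the data makes noise an unlikely explanation.

I can conclude that crystalline cyclophilin A at ambient temperature has its usual fold and that these active-site side chains each populate at least two conformations. I should model both positions, check that R-free and the difference density support them, and report approximate occupancies, since occupancy and B-factor are correlated at this resolution. Weakly populated states at other residues may remain undetected. The averaged maps do not give exchange rates or establish coupled motion or a catalytic role, but they do support the description of side-chain heterogeneity that I set out to make.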